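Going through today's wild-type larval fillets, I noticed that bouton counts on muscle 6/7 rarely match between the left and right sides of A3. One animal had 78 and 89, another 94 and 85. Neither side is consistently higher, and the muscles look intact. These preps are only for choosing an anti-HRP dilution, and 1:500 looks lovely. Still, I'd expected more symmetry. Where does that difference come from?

That's normal variation. Your pairs differ by about 10 to 13%, which is unremarkable for muscle 6/7. It comes mainly from three things:

1. Each side is innervated by its own motor neurons, which branch and add boutons partly by chance. Synaptic strength is regulated more tightly than bouton number.
2. Bouton number scales with muscle area, which differs a little between sides.
3. Counting adds noise, since small type Is boutons and tight clusters are hard to separate with anti-HRP alone.

With intact muscles and neither side consistently higher, there's nothing to fix, so carry on with 1:500. When you come to compare genotypes, stick to the same segment and average the two sides to give one value per larva.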